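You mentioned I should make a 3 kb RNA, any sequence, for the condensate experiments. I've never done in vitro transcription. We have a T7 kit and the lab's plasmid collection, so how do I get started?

Pick a sequenced plasmid with a T7 promoter and a unique restriction site about 3 kb downstream. The polymerase runs off the cut end, so that site sets the length. Avoid any intervening T7 terminator, and cut before the replication origin, since T7 can stop inside pUC-type origins and give a second, shorter RNA. That usually means a clone with an insert near 3 kb or longer. Choose an enzyme leaving blunt ends or 5' overhangs.

- Digest 5 to 10 µg, confirm complete cutting on a gel and column purify. Use gloves and RNase-free tips, tubes and water from here on.
- Set up a 20 µl kit reaction with 1 µg template at room temperature, since cold buffer can precipitate DNA. Incubate for 2 hours at 37 °C, alongside the kit control.
- Add DNase I for 15 minutes, then purify by RNA column or LiCl precipitation. A high-yield kit typically gives 50 to 100 µg or more, so check column capacity.
- Measure A260 and run 300 ng on a denaturing gel with an RNA ladder, looking for one band at 3 kb.
- Freeze aliquots in water at −80 °C. At this length, 1 µg/µl is about 1 µM.

If no site fits, PCR a 3 kb region with no origin, terminator or T7 promoter of its own, adding the promoter on the forward primer. For imaging, make a second batch with a few percent fluorescent UTP. Keep the same sequence and handling throughout, because RNA structure affects condensation.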